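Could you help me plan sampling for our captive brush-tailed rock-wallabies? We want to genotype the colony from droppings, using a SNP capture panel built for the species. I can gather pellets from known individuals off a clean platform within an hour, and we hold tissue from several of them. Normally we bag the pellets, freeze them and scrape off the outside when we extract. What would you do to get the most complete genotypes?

Try a surface wash beside your normal method before sampling the whole colony. With fresh koala pellets, freezing and then shaving leaves roughly two thirds of loci uncalled, whereas washing first leaves roughly a sixth. That advantage isn't established in wallabies, so you need your own comparison.

Take matched pellets from each animal for which you hold tissue, and process one as usual. Put the other, intact and within two hours of defecation, into a 5 mL tube holding 800 µL of CD1 buffer from the PowerFecal Pro kit. Invert it 10 times, lift the pellet out and freeze the liquid straight away at −20°C.

Extract within a month. Start the kit with that liquid, give it one hour at 65°C and seven minutes of vortexing at maximum speed, then finish, eluting in 100 µL and concentrating to 50 µL.

Store both sets as you would the real samples. Compare the fractions of loci uncalled, since total DNA also counts microbes and food. If the washes call more loci and agree with the tissue genotypes, switch the colony to washing.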